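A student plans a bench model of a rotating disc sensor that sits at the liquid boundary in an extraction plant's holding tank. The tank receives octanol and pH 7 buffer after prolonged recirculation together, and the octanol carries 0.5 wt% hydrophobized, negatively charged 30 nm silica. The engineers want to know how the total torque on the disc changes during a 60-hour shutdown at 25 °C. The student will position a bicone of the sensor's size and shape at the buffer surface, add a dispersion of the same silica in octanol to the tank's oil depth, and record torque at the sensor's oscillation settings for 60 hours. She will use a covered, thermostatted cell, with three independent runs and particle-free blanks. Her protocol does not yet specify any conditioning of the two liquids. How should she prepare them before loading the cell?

The liquids in the tank have been recirculated together for a long time, so each should be close to saturated with the other when shutdown begins. Although octanol and water form separate layers, octanol takes up roughly four to five percent water by weight, while water dissolves about half a gram of octanol per litre. Liquids taken straight from their bottles would begin that exchange in the student's cell, right where the bicone sits.

Would the exchange finish too quickly to matter? With a diffusion coefficient of a few times 10⁻¹⁰ square metres per second, water travels only about a centimetre through still octanol in 60 hours. The oil could therefore keep changing throughout the run. Its viscosity would drift, and the boundary could shift slightly against the bicone's edge. More seriously, water entering the oil could alter how the silica aggregates and adsorbs, and might form tiny droplets that the particles stabilize. A layer of these could raise the torque and look convincingly like the ageing of the plant's interface.

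We might hope that the blanks would correct for this, but they contain no silica and cannot reproduce an effect that needs both particles and water transfer. Three runs would simply repeat it. The cover and thermostat deal with evaporation and temperature drift, while leaving the exchange untouched. Drag from the bulk liquids needs no correction, since the engineers want total torque and she has matched the geometry, oil depth and oscillation.

Next, consider how to do the conditioning. Pure water would be a poor substitute for the buffer, because pH and salt affect the repulsion between charged particles. Shaking the liquids with silica already present risks making a persistent emulsion, and discarding it would leave less than the intended particle concentration. We cannot predict how large the error from fresh liquids would be, but we can be quite confident that saturated ones better represent the tank.

She should therefore stir particle-free octanol with the plant's buffer recipe in a closed vessel at 25 °C for about a day, let both layers clear completely, and separate them. She should then disperse the silica at 0.5 wt% in the saturated octanol and load it over the saturated buffer, using the same conditioned liquids for her blanks.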